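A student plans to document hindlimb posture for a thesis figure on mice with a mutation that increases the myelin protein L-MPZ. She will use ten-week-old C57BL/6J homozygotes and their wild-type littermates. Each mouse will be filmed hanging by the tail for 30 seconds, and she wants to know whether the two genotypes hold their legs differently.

**1. When can half a minute of suspension give a misleading answer?**

It can mislead when the neuropathy is mild. L-MPZ heterozygotes tend to keep their hindlimbs spread for the first minute or two and have narrower angles than wild types at 4–5 minutes. A short test would probably pass them as normal, which is the reason to film such animals for six minutes.

**2. Which detail decides whether that concern applies to this figure?**

Her mutants are homozygotes. These more severely affected mice hold their hindlimbs closed from the beginning of suspension, while wild types spread theirs. The contrast she wants to illustrate is therefore present within her planned recording, and there is no delayed change to wait for.

**3. How should she collect the data?**

She should keep the camera position constant, code the clips so that the scorer is blind to genotype, and compare hindlimb closure between groups. Several more minutes of hanging would add stress and take time without improving her answer. She should go ahead with 30 seconds.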